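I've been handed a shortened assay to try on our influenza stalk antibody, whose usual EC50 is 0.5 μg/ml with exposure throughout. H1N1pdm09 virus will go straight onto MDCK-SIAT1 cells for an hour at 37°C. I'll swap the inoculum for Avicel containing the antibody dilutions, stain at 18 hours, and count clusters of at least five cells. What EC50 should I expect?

The inhibitor arrives after the step it's famous for blocking, but before the thing I count exists. If a signal requires a chain of events, breaking a later link can erase it just as well.

Virus will enter freely, yet an infection held below five cells scores nothing. Expecting failure because fusion is over could make me dismiss a useful shortcut.

My guess is close to 0.5 μg/ml. A stalk antibody's potency against multicellular foci can rest mainly on the overlay. Losing preincubation can leave it unchanged, while losing overlay antibody can weaken it about tenfold. That's known for one antibody only, so I'll run the full schedule alongside, in triplicate. I'll fix the five-cell threshold beforehand, keep the full antibody concentration in the 0.5% Avicel, and adopt the short version if the EC50s agree within replicate variation.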